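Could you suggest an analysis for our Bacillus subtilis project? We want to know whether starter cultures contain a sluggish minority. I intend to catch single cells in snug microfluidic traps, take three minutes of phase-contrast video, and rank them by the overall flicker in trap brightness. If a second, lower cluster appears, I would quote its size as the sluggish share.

Check individual traces before quoting that share. E. coli and Salmonella in SU8 hydrodynamic traps alternate between strong and weak motion, so good swimmers filmed during a lull join the lower cluster. That is reason to look for the same in Bacillus. Excluding entry and exit, plot intensity standard deviation in sliding 5-second windows, divided by the empty-trap value. If many low scorers reach the upper level, the cluster overcounts sluggish cells. Reserve that description for cells staying low in longer videos, and give time spent slow separately, with the video length.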